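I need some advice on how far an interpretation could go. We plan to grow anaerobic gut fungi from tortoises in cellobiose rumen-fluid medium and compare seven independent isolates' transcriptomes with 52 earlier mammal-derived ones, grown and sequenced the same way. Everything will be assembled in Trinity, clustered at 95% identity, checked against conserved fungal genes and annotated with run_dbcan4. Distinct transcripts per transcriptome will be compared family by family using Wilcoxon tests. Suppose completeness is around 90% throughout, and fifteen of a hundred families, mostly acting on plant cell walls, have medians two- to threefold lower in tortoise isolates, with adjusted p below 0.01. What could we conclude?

The imbalance of seven against 52 is the first thing I'd consider. It would matter if you pooled each group's repertoire, because more isolates would reveal more genes. You are counting per transcriptome, though, so adding mammalian isolates doesn't raise their expected median. Wilcoxon tests accommodate unequal sizes, and although very different spreads can distort their p-values, that is unlikely to produce fifteen functionally related, two- to threefold deficits. The small group mainly costs you power, so the other 85 families aren't necessarily equivalent.

Poorer assemblies could also lower transcript counts. To explain this result, they would have to lose half to two-thirds of the transcripts in particular families while recovering conserved genes equally well. Conserved genes are an imperfect guide to weakly expressed ones, but with matched culture, sequencing and clustering, and about 90% completeness throughout, a selective artefact that large is unlikely.

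Finally, you only count genes that are expressed. Tortoise isolates might carry enzymes that stay silent on cellobiose and appear on plant fibre. The shared medium makes the comparison fair, so this limits claims about their genomes without undermining the observed difference.

You could conclude that, under the same cellobiose conditions, these tortoise isolates express a substantially smaller repertoire of distinct transcripts in fifteen carbohydrate-active enzyme families, mostly those acting on plant cell walls. That is very likely a real biological difference, and it reasonably suggests a more limited capacity to degrade plant material. Showing that they have fewer genes would take genome sequences, and showing poorer degradation would take growth or activity assays on cellulose and xylan. I would describe the difference as associated with tortoise-derived isolates, since the comparison doesn't separate adaptation to the host from fungal ancestry.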